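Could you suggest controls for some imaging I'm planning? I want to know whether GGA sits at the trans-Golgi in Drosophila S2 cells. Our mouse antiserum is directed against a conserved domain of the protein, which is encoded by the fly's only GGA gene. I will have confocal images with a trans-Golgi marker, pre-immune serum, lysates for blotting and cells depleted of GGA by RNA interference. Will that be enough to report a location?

Stain the depleted and control cells side by side, with identical fixation, serum dilution and microscope settings. The Golgi signal should fall with depletion. Confirm the knockdown on a blot, and allow for some remaining staining, since RNA interference leaves protein behind. Include your pre-immune serum and a sample with secondary antibody alone, then measure overlap with the marker.

More work is needed when cells express several members of a family. On denaturing blots, serum against a conserved part of mammalian GGA3 also binds GGA1, even when raised in GGA3-null mice that make GGA1. In a mouse cell with little GGA3, convincing Golgi staining could therefore come from a paralog. There you would measure each family member and require the signal to vanish in target-null cells that retain the others.

Your cells have just one GGA gene, so there is no paralog to measure or adsorb against. Go ahead with the ordinary controls you have listed. If the signal overlaps the marker and falls with depletion, report GGA at the trans-Golgi.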